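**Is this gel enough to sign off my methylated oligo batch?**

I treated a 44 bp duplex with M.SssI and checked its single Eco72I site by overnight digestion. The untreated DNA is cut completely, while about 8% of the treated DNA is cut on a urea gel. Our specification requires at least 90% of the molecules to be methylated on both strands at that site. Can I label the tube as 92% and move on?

First measure how much Eco72I cuts when only one strand is methylated, because that decides whether your gel supports a pass. Such molecules are partly protected, and some may be sitting in your intact band.

Anneal synthetic versions of your duplex with no methyl group, top only, bottom only and both. Digest them beside your batch at 1.8 units per pmol for 16 hours at 37 °C. Require complete cutting of the first and almost none of the last. Quantify on 20% polyacrylamide with 8 M urea, remembering that nicks count as cuts.

Call the fraction cut in the singly methylated controls h, taking the lower value. Expect about half, although that is a loose estimate from little data. If your batch's cut fraction is C, its incomplete fraction lies between C and C/h.

With C = 0.08 and h = 0.5, you have 84% to 92% full methylation, so you cannot sign off yet. Remethylate until C/h is at most 0.10. Cutting by MspJI would confirm methylation, but would not establish it on both strands.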